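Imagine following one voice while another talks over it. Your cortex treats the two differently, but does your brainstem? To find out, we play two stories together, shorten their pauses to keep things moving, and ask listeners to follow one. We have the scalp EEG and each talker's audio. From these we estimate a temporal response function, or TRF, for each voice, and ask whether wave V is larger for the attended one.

It is tempting to call anything this early subcortical. But pauses, even capped at 500 ms, evoke large cortical offset and onset responses that depend on attention. Deconvolution smears them into a slow shift running from well before zero through the brainstem window. Equal peaks on unequal baselines then look like an attention effect.

Start with the design. Present every passage once attended and once ignored, counterbalancing order. Balancing narrators is insufficient, since stories in the same voice can evoke substantially different responses.

Filter the continuous EEG causally with a first-order Butterworth at 30–2000 Hz, then epoch and correct clock drift. Do not assume this removes the shift.

Now comes the crucial step. Find the long silences in each talker's separate audio. With a 500 ms cap, take those exceeding 490 ms. Otherwise, average the EEG around pauses of different lengths to see which evoke responses. Zero the EEG wherever either talker has one, keep the timing, and use that EEG for both TRFs. Note the fraction zeroed, because heavy masking shrinks responses.

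Build each regressor by summing modeled auditory nerve rates across characteristic frequencies and resampling to the EEG rate. For each condition, compute TRF = IFFT[Σ b·conj(X)·Y / mean(|X|²)], summing and averaging over trials. X and Y are the regressor and masked EEG spectra, and b is inverse EEG variance, normalized to sum to one. Shift the result later by the model's latency.

Evidence about the contamination is limited, so plot long negative lags with and without masking. Also average unmasked 1–20 Hz EEG around pause starts by condition, looking near 100 ms and after speech resumes. If separation survives, extending the mask over the onset response is reasonable but untested.

Once baselines agree, compare the 4–9 ms maxima. Confirm attention through an enhanced cortical negativity near 100 ms, and assess nulls with Bayes factors. Effects invisible at the scalp remain possible.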